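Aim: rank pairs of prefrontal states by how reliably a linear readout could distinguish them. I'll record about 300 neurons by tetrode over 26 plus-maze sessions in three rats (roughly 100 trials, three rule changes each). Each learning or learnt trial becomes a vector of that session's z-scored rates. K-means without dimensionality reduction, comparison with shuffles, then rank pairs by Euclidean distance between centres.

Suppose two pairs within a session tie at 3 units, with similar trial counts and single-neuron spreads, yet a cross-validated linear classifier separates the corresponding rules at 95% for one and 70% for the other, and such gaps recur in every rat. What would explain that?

I start with what limits a linear readout: separation relative to trial-to-trial scatter along the readout direction. Euclidean distance gives me only the separation. Z-scoring scales each neuron individually but leaves correlations intact, so clouds with identical single-neuron spreads can be stretched along the line between their centres or across it. Shared fluctuations from speed, arousal or route cause overlap in the first case and do little harm in the second.

How large must that effect be? For roughly Gaussian clouds, 95% accuracy needs a separation of about 3.3 standard deviations, and 70% about 1.05. At 3 units, the effective spreads are roughly 0.9 and 2.9, a tenfold difference in variance. With only about a dozen neurons per session, the larger figure requires most of their variability to lie along the coding direction. That is possible, but demands strong correlations.

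This makes me check whether the centres really represent the rules. K-means tends to cut an elongated cloud across its long axis, so it can place centres 3 units apart along a shared fluctuation while the true rule means are closer. More moderate correlations could then produce the same gap. Classifier sampling error, roughly ten percentage points with these trial counts, could explain an isolated case, but is a poor explanation for a reproducible 25-point gap.

My explanation is therefore correlated variability and its orientation: it lies largely along the separation in the 70% pair, possibly also displacing the K-means centres, and largely away from it in the 95% pair. Euclidean distance will misrank reliability even when it beats the shuffles. I would recompute centres from rule labels, inspect trials projected between them, and rank pairs by cross-validated accuracy or cross-validated Mahalanobis distance with a shrinkage covariance estimate. Shuffling each neuron's trials independently within each rule should largely close the gap if the true mean distances tie.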